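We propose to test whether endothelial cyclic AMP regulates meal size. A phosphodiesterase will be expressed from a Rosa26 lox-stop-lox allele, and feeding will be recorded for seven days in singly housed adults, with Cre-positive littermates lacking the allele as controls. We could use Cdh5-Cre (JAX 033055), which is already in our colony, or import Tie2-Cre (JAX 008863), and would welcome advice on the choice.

Many reviewers would ask about effects of Cre itself, but your Cre-positive controls cover that. My concern is that a single promoter is being trusted to confine a manipulation throughout a whole animal. Claims of specificity rest on a limited list of tissues, and cells omitted from that list can have their properties attributed to the intended type. CD115, for example, is widely read as a macrophage marker, yet in the abdominal cavity it also captures apparent dendritic cells.

Here the overlooked cells help control the very behaviour you will measure. JAX 033055 recombines in nearly all nodose and dorsal root sensory neurons, though not in sympathetic stellate neurons. This probably reflects short-lived embryonic promoter activity, so adult expression atlases offer no reassurance. Nodose neurons carry fullness signals from the gut, and altering their cyclic AMP could produce a feeding change that you would call vascular.

I recommend importing Tie2-Cre. It spares dorsal root neurons, although you should acknowledge its activity in blood lineages and verify the nodose yourselves. Section both ganglia from several untreated adults, stain for the introduced enzyme, NeuN and an endothelial marker, and count positive neurons. If you keep a Cdh5-Cre group, confirm endothelial enzyme activity in both crosses, and treat any effect unique to that group as possibly neuronal.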